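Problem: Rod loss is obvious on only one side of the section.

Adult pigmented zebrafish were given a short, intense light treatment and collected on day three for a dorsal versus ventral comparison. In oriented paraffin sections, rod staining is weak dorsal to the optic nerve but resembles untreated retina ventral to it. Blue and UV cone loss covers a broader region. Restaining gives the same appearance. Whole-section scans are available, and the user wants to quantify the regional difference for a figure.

Reporting this as dorsal rod loss may name the wrong half. The zebrafish optic nerve head is ventral of center, and the horizontal strip where light damages rods and red/green cones can lie mainly between the nerve and the true middle. That tissue is ventral retina. Scoring both sides in full, or as percentages of their lengths, still files it under dorsal.

To fix the analysis, rescore the existing scans.

1. Follow the retinal curve from ventral tip to dorsal tip and record the total, L. Place the dividing mark at L/2. This is the correction that matters most.
2. Measuring from the ventral tip, record where each subtype's lesion begins (a) and ends (b). Use the sharp edges for UV cones. For rods, apply a constant threshold, such as a rhodopsin decrease of 50% or more relative to the same location in untreated eyes.
3. Take max(0, min(b, L/2) − a) as the ventral extent and max(0, b − max(a, L/2)) as the dorsal extent. Report each as a percentage of L/2.
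4. Include matched anterior, central and posterior sections where available, and pair the halves by fish. Do not pool subtypes, since a dorsal bias in blue and UV cones can accompany a ventral bias in rods.
5. For severity, add cell counts at fixed distances from L/2. A long lesion need not be a heavily depleted one.

To verify the fix, draw the lesion edges and both landmarks along a single line. Damage between the nerve and midpoint explains any change of sides and should be stated when comparing with nerve-based work. Retrace to estimate your error, displace the midpoint by that amount, and see whether the conclusion holds.

Albino fish, different lamps and longer treatments may produce other distributions, and position alone does not demonstrate intrinsic susceptibility. Earlier counts can stay in the figure if labeled as dorsal or ventral to the nerve.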